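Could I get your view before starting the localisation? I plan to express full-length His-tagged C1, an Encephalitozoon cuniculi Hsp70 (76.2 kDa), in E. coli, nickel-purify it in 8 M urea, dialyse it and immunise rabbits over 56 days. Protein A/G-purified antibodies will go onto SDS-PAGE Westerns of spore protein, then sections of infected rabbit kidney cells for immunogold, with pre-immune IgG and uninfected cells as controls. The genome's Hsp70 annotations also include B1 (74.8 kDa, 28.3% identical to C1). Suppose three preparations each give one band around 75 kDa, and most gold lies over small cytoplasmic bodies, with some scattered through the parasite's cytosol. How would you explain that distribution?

If this localisation proved wrong despite clean controls, I would look first at antibody specificity. Protein A/G retains IgG regardless of its target, B1 would run almost on top of C1, and neither pre-immune IgG nor uninfected cells tests recognition of another parasite protein. Your single band could therefore contain both.

However, 28.3% identity is distant for Hsp70s. A few conserved ATPase motifs could be shared, but most antibodies against full-length C1 should recognise sequences that B1 lacks. To supply most of the gold, B1 would need to be much more abundant or accessible, or a shared epitope unusually dominant. That is possible but unlikely, especially if the related host Hsp70s stay unlabelled. Weak cross-reaction could more easily contribute to the sparse cytosolic signal.

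I would read the pattern as C1 concentrated in the small cytoplasmic bodies, probably with a smaller soluble or in-transit pool. The scattered gold is the less secure part, so compare its density with the pre-immune background, and absorb the antibody with recombinant B1 if you want to make a claim about that pool. Mitosomes are one candidate for the bodies, but naming them requires a double membrane or co-labelling with a marker.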